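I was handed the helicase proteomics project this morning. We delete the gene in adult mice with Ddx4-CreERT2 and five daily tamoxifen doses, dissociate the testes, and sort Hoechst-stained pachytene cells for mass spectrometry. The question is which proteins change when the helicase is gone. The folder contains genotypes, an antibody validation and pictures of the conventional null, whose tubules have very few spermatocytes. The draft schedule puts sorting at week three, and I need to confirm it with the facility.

Before I book, I need to know which cells will be in that gate. The sorter will collect pachytene cells whether or not they deleted the gene. Spermatocytes can lose a protein in days without dividing, and the null makes me doubt they last long afterward. If their deficient precursors also stall, week three will give me a beautifully pure tube of escapers with a nearly normal proteome.

So the date matters more than any instrument setting. I'll first take mutants and tamoxifen-treated controls on days 0, 2, 4, 6 and 8 after the final dose, dropping the last two if the colony is short.

One testis per mouse goes for sections, since gate percentages won't tell me how many cells remain. I'll stage with peanut agglutinin, count SYCP3- and H1t-positive pachytene cells per tubule, and locate dying cells by TUNEL. Helicase co-staining will give separate negative fractions for zygotene and pachytene. I'll sort the other testis and stain an aliquot. Blotting whole tissue would only muddle depletion with cell loss.

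For each day, my usable yield is pachytene cells per tubule times the fraction lacking helicase. I want the first day with a negative majority and roughly normal counts. I must resist holding out for perfect depletion, because there may be nothing left to sort. Shrinking counts and a rising positive share in pachytene, with zygotene still negative, would point to selection.

I also want to know when these cells lost the helicase. Pachytene takes about seven days, so retained protein and normal RPA2 foci in day 0 zygotene cells would suggest that early defects arose within pachytene.

I'll pencil in day 2, though that guess comes from another gene. Steady counts with improving depletion would justify a longer pilot. Either way, every mouse gets a stained aliquot before its sample is run.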